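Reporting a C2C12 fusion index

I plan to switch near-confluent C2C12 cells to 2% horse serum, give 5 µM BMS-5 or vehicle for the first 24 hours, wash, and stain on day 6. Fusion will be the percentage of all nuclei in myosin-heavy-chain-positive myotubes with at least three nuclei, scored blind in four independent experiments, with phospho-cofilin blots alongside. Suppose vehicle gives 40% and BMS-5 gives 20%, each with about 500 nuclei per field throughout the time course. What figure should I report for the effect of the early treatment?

I'll start by turning the percentages into counts. With about 500 nuclei per field, vehicle puts roughly 200 into qualifying myotubes and BMS-5 puts roughly 100 there. The denominators match, so the difference lies in how many nuclei end up in those myotubes.

My first worry would be that the inhibitor kills cells or thins the culture, since myoblasts need contact to fuse. To halve fusion that way, I would expect a substantial drop in density, probably tens of percent, at some point during or after treatment. Yet both groups stay near 500 nuclei throughout, which also excludes an early loss followed by regrowth. Death exactly balanced by division is conceivable, but it is unlikely in low serum with steady counts, and it wouldn't reduce density anyway. I don't see cell loss explaining this result.

I also wonder whether I could be naming the effect too narrowly. The index falls if fewer cells express myosin heavy chain, or if they express it but remain with only one or two nuclei. Either route, or a delay in both processes, could account for much of the difference. That affects the mechanism I can claim, but it leaves the day 6 measurement intact. The phospho-cofilin blots can support LIM kinase inhibition during exposure, and recovery after washing would be compatible with an early event having later consequences.

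I would report that 5 µM BMS-5 for the first 24 hours lowered the day 6 fusion index from 40% to 20%, an absolute decrease of 20 percentage points and a relative reduction of 50%. I would attach a confidence interval from the four experiment-level differences and state that nuclear density was unchanged. No correction for cell number is needed.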